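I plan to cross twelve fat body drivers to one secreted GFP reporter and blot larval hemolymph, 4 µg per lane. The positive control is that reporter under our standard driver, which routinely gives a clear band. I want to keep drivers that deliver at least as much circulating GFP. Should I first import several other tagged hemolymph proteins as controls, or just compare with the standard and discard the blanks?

Rejecting blanks on the strength of a single control is risky when the things tested differ from it in detectability. In a survey of different GFP fusions, many real circulating proteins go unseen, probably through differences in folding, cleavage or abundance, and it takes a panel of known ones to estimate the loss.

Your lanes, though, all test the same molecule, and your control sits at the very level you require. Any driver delivering that much will give a comparable band. A blank on a properly loaded blot means too little reporter, and unrelated fusions would add nothing to that conclusion.

Take the second route. Run the standard on each gel, load equally, and keep the drivers that reproducibly match or exceed it.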